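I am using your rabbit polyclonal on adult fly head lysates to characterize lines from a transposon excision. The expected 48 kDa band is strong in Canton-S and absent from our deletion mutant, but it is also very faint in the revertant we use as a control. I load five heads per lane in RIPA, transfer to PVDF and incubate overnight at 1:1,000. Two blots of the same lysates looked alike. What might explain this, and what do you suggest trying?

The likeliest explanation is that your revertant makes less of the protein. A strong band in Canton-S that disappears in the deletion is good evidence that the antibody recognizes the right target under your conditions. Excisions scored by marker loss often retain a transposon fragment or carry a small flanking deletion, and either can reduce expression.

The next possibility is a poorly extracted or degraded revertant lysate. Because both blots used the same lysates, their agreement argues against a transfer accident but does not test the preparation. Less likely, the stock may still carry the original insertion or a deletion chromosome, or its genetic background may express less than Canton-S.

The quickest check is to stain your existing membrane for total protein or reprobe it for a loading control. Tubulin and actin run close to 48 kDa, so total protein is easier to interpret. A weak or smeared revertant lane points to the lysate, while a normal lane points to the flies.

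Then prepare three fresh lysates per genotype from flies matched for age and sex, including the original insertion line and its parental background if available. Homogenize about 20 heads thoroughly in 60 µl of cold RIPA with protease inhibitors, since a few heads easily escape the pestle. Clear by centrifugation, measure by BCA and load about 20 µg per lane, keeping the antibody at 1:1,000. Half and quarter loads of Canton-S will help you estimate any reduction.

If the band recovers, the original lysate was at fault. If it stays faint, sequence across the insertion site from several single flies, because a normal-sized PCR product can hide a small lesion, and measure the transcript by RT-qPCR. If the site is clean and the transposon was a P element, sequence the whole gene and at least 2 kb on each side of the site against the original insertion line, since an indel of a few bases can lie a kilobase or two away. A clean sequence with an equally faint parental background means that the revertant is a valid control. If you find a lesion, or expression is well below that background, switch to an independent precise excision verified in the same way. The present line may still be useful as a hypomorph.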